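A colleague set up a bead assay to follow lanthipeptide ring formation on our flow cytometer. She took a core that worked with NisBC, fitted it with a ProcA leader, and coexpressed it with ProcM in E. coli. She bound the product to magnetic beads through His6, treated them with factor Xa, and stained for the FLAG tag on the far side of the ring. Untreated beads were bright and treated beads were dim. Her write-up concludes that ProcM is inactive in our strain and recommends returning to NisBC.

Beads go dim when the protease cuts between the tags and no thioether holds the pieces together. Her result therefore suggests that this peptide lacks a ring, which can happen with a fully active enzyme. Tags are part of what a synthetase must process, and she carried them over unchanged. Highly charged FLAG can work with NisBC yet prevent cyclization by ProcM, despite a matching leader. Reading the assay on a cytometer does nothing to alter that.

She should proceed in this order.

1. Look through the entire region after the leader, linkers included, for concentrated charge near the ring. FLAG is the clear candidate here.
2. Make the same construct with the more neutral HA and His6, and run it next to the original. This is the change most likely to alter her conclusion.
3. Split each batch of loaded beads between factor Xa and buffer, wash, and stain for HA or FLAG. Percent resistance is 100 times the fluorescence of digested beads divided by that of mock-digested beads.
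4. Measure background using a culture without ProcM and mutants with alanine at each ring-forming position. Add a serine-to-threonine variant. Dehydrated threonine cyclizes less readily by itself, so diminished but surviving resistance supports catalysis.
5. If exchanging charged tags leaves only background, test a natural ProcM substrate before giving up on the enzyme. Each dehydration removes 18 Da. Cyclization does not change mass, so she needs fragmentation to establish rings.
6. Recheck resistance in whatever fusion she ultimately uses. For phage, she should link the precursor to the pIII C-terminus, which remains with the cytoplasmic enzymes before assembly. Sec-exported N-terminal fusions are likely to fail, probably because export is too fast or rejects cyclized peptides.

The preference for HA has little evidence behind it. Sequence effects other than charge could be responsible, and either modification step could be blocked. Her paired constructs will show whether it applies here.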